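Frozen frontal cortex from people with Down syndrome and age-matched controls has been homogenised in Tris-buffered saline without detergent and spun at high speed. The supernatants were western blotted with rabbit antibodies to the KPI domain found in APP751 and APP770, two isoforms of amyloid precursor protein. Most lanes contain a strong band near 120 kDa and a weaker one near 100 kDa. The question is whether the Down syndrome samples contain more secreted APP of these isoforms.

Start with how a secreted molecule is made. Cleavage leaves the KPI domain intact and creates a new end, characteristic of sAPPα or sAPPβ. A KPI band made of these fragments should therefore also bind an end-specific antibody.

In cortex, the 100 kDa band can fail both tests. It may be immature APP or APLP2, and counting it inflates each lane by its full intensity. With evidence from just one antiserum and a few extracts, its share needs measuring locally. Co-probe a 7.5% gel blot with anti-KPI and mouse anti-sAPPα, and probe parallel lanes for sAPPβ. APP695 lacks KPI and supplies the lower sAPPα band, so only overlap with the upper one counts. Box that KPI band down to the intensity minimum, subtract background and normalise to loading.

Overlap shows that fragments are present, but uncleaved APP is only about 5–10 kDa heavier and can accompany them. Detergent-free spinning should deplete it, which an antibody to APP's intracellular C-terminus must confirm. Until then, the value is pooled APP-KPI and cannot demonstrate secretion.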